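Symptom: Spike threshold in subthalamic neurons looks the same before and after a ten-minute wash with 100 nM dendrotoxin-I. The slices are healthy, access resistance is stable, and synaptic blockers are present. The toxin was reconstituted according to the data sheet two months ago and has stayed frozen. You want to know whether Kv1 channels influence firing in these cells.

Verify the toxin first, because correctly frozen stock may fade within weeks. Perfuse that batch through your rig onto Purkinje cells, without synaptic blockers, and look for increased spontaneous inhibitory currents. If it fails or cannot be tested, repeat with fresh, verified toxin. Aim to use stock within four weeks, a thinly supported limit that a positive control overrides.

Next, inject steady current to match the control interspike voltage before comparing spikes. Threshold may fall only 1.5 to 4 mV, and depolarization can mask that. Until both checks are done, report the result as inconclusive.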